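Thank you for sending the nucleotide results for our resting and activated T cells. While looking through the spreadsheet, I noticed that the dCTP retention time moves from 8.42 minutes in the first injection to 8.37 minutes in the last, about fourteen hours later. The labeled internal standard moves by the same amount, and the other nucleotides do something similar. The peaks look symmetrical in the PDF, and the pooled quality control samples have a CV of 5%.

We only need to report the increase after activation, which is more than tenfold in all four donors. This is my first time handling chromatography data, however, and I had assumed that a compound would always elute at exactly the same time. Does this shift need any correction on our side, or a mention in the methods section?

No correction is needed, and the shift does not need a mention in the methods. A change of 0.05 minutes is three seconds, or about 0.6%, which is very good stability over fourteen hours. Retention times always move slightly as the temperature, mobile phase and column surface change during a run.

The labeled internal standard moving by the same amount is exactly what you want to see, because it supports the peak being dCTP throughout. Quantification uses the area of the dCTP peak relative to that standard, so a small change in its position does not affect the result. Symmetrical peaks and a quality control CV of 5% also indicate a sound run, with analytical variation far smaller than your tenfold increase.

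In the methods, simply describe the chromatography and detection conditions, the internal standards and the normalization, and give the quality control CV. For the figure, I would show the paired resting and activated values for each donor on a logarithmic axis. State whether the amounts are per cell or per unit of protein, since T cells enlarge considerably on activation.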